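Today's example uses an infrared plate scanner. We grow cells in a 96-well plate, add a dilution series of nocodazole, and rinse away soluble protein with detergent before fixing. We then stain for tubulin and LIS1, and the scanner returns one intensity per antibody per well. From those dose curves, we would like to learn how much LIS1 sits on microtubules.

You might subtract the highest-dose signal from the vehicle signal and call the difference microtubule-bound. But think about what is lying in that well. The nuclei are still there, and the scanner counts them too.

Nocodazole sends dynein and LIS1 to the nuclear envelope, which resists detergent. Dynactin and BICD2 appear to follow. So your supposed background grows with treatment, and LIS1 can climb while tubulin drops. Your subtraction would then give a negative amount of bound protein. What you really measured was gain elsewhere minus loss from microtubules.

Here is what to do. Verify the treatment with tubulin and MAP4. Correct for cell number with a nuclear count, never with a dynein stain. Then take four sets of wells to a microscope: vehicle and drug, each extracted and unextracted. Score the nuclear rim separately from the cytoplasmic fibres, and report the scanner value as net retention.

The extraction evidence rests on a single human cell line, so those images also tell you whether your cells behave this way.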